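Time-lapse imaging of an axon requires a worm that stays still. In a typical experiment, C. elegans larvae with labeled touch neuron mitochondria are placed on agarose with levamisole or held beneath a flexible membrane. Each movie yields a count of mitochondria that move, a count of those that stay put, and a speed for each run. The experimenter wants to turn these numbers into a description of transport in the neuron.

Every recording reflects both the neuron and its preparation. Let D be the mean moving fraction in the drug-free device. Suppose the drug multiplies it by a, and replacing the device with agarose multiplies it by b. Drugged worms on agarose then give P = Dab.

The obvious comparison, P/D, yields only the product ab. Separating the factors requires a third group, drugged inside the device, which gives C = Da. Hence a = C/D and b = P/C. When C resembles P, the drug explains the gap. When C resembles D, suspect the mounting.

To estimate these values, record about fifteen stage-matched animals per group, fixing device pressure, region, duration, and movement threshold. Calculate moving over total per animal, then apply analysis of variance with corrected pairwise comparisons.

For L4 posterior touch neurons at 3 mM, expect a near two and b near one. Anterograde speed instead falls by roughly a quarter, so each measure needs its own comparison. Use drug-free animals for baselines, and never pool them with treated ones. These sizes rest on limited evidence, so repeat the calibration for other cells, cargoes, or doses.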